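An electrophysiologist would naturally assume that a membrane patch responding to neither calcium nor strontium holds no working calcium-activated channels. But the ions are chemically alike, and one binding-site mutation can disable both responses. Cadmium, whose chemistry differs, can still open such mutants of the TMEM16A channel.

Taxonomists may similarly trust a bacterial genus assignment because several tree-building programs return it. All can be following the same misaligned bases, which it takes a fresh alignment to expose. In both fields, a useful check must escape the first test's vulnerability.

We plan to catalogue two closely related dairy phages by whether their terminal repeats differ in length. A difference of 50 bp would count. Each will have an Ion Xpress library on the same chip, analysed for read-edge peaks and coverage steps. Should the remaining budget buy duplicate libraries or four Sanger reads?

Duplicates would retain the vulnerable step, and could therefore reproduce its mistakes. They are our strontium, while peak and step resemble two programs reading one alignment. If either library lacks terminal DNA, that repeat will look short, creating a difference or hiding one.

Ion Torrent predictions can fall about 75 bp inside a single end, which exceeds our threshold. The cause is unknown, and unlike an alignment, a library cannot be remade at the computer. Choose Sanger.

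1. Treat both predicted lengths as likely minima.
2. Design an outward primer inside the repeat, 150–250 bp from each of the four candidate ends.
3. Sequence virion DNA directly.
4. Take the base before the untemplated A, where the signal halves, as each terminus.
5. Compare the recalculated lengths.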